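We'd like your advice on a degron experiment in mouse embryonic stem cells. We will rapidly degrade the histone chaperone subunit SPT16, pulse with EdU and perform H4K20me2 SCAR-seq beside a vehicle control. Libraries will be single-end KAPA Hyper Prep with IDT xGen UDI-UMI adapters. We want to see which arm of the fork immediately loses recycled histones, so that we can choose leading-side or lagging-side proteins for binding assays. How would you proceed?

Establish the score's direction before choosing any proteins. SCAR-seq libraries of your type appear to give the complement of the newly made strand. The size of the degradation effect would be right, but you would pursue partners on the wrong side of the fork. A symmetric vehicle sample cannot reveal this.

Include H4K20me2 from MCM2-2A mouse embryonic stem cells, where recycling strongly favours the leading strand, and treat it exactly like the degron libraries. From forward and reverse mapped reads, compute an unadjusted (F − R)/(F + R). You want negative values on the left flank of initiation zones and positive values on the right flank.

Should the flanks be reversed, try multiplying by −1 first. Do so a single time, across the control, vehicle and degron samples, and verify that the control ends up leading-biased. Should they be correct already, leave all scores as they are.

With orientation fixed, see which strand is relatively depleted of H4K20me2 after degradation, and pick your candidates from that side.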